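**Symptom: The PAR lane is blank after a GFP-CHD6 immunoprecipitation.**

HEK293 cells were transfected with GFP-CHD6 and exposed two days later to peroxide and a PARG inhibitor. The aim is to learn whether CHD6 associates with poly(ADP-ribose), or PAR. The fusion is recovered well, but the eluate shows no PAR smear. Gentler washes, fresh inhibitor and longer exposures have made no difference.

**Likely cause:** Excess CHD6 strongly reduces PAR production, probably by altering antioxidant defenses. Blocking degradation cannot help when so little polymer forms, so the blank lane leaves your question open.

**Check:** Blot whole lysates of GFP-CHD6 and GFP-only cells for PAR after one hour in 5 µM PARG inhibitor, with and without 1 mM peroxide.

**Remedy:** If induction is lost in the CHD6 cells, put PAR on the beads instead.

1. Incubate streptavidin-agarose with 50 µL of 10 µM biotin-PAR or biotin for 30 minutes at 4°C. Block with 80 µM biotin for 15 minutes and wash twice.
2. Extract unstressed GFP-CHD6, GFP-CHD4 and GFP-only cells with protease, PARP and PARG inhibitors present.
3. Mix 2 mg of each extract with 5 µL of packed beads for two hours at 4°C.
4. Wash, elute in hot SDS buffer and probe for GFP alongside inputs.

**Interpretation:** A band specific to PAR beads shows association, possibly through another protein. GFP alone must stay unbound, and a negative counts only if the known binder CHD4 is captured.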